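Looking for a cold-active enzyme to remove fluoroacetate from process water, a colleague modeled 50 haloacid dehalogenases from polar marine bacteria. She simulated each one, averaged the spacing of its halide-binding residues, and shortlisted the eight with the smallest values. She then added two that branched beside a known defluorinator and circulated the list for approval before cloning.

These averages arise from the motion of a few active-site residues, whereas defluorination also depends on distant ones, notably in the C-terminal tail. Neither spacing nor branch position separates the activities dependably. She should restore all 50 candidates, align them end to end with experimentally confirmed positives and negatives, and train a random forest on the labeled enzymes' one-hot encoded variable columns. If it predicts withheld clusters well, judged against a nearest-homolog baseline, she should clone diverse top scorers and a couple of low ones. The approach is only lightly validated, so fluoride assays must settle the matter.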